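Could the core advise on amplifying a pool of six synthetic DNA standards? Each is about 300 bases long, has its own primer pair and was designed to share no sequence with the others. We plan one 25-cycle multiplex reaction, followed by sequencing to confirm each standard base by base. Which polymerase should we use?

With several templates in one tube, we first ask whether the usual accuracy rating covers the errors that matter. In 16S community work it doesn't. Incomplete strands anneal to related genes and become chimeras, at a rate that fidelity fails to predict, so enzymes have to be compared directly.

That exchange requires shared sequence, and your standards have none. A partial copy of one has nowhere to anneal on the other five. Misincorporation is the relevant error, so choose by fidelity in the ordinary way. Use a proofreading enzyme such as Q5 for your 25 cycles, and compare the reads for each standard with its design.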